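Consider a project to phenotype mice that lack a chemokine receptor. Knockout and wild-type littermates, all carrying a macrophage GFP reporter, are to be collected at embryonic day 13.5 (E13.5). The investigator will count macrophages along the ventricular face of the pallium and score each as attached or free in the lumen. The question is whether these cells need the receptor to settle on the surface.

Attachment is the phenotype here, and slide-mounted cryosections misreport it. In E13.5 mouse pallium they undercount surface macrophages and show some in the lumen, although nearly all normally sit on the surface. Instead, fix intact embryos overnight in 4% paraformaldehyde at 4°C, embed hemispheres in 1% agarose, and cut 500 µm vibratome slices. Re-embed each in 1% agarose before immunostaining and confocal imaging. This sequence keeps numbers and locations near their living values. Mutant cells might behave differently, so compare knockouts with live imaging if possible, and score both genotypes in embedded slices.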